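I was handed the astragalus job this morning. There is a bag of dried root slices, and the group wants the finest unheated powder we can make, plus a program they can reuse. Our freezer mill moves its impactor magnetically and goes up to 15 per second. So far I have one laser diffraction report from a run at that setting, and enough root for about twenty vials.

My instinct is to leave it at 15 and work out the time. But that assumes more blows mean smaller particles, and with a magnetic drive the finest powder can come from the middle of the range. I could end up twice as coarse as necessary, with extra cycles buying nothing. Perhaps the impactor gets pulled back before it lands properly, though that is only a guess.

So my first four vials go to rates of 8, 10, 12 and 15. I'll give each the same mass, 5 minutes of precooling and four 3-minute cycles with 1-minute cooling breaks. I'll rank them by D[3,2], dividing each bin's volume fraction by its diameter, summing and taking the reciprocal. D90 will show me any coarse tail.

I can't assume a thinly documented pattern holds in our machine, so three more vials will repeat the leader and its nearest rivals. After that I can try cycles of 1 to 5 minutes and keep the shortest that reaches the plateau. A different load or vial will mean checking rates again.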